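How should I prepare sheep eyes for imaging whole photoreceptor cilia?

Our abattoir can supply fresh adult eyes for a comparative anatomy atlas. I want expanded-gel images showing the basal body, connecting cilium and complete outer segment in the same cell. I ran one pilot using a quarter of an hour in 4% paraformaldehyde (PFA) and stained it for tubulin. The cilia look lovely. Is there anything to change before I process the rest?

Lengthen the fixation to 3 hours in 4% PFA plus 24 hours in 2% PFA. Do this on the eyecup, with the cornea, lens and vitreous removed, and cut your punches afterward.

Your pilot cannot tell you whether the outer segments survived. In dogs, a quarter of an hour can leave a handsome cilium attached to a torn, ballooned outer segment, and tubulin alone can miss that. The extended treatment keeps rods and cones in better shape while leaving expansion and ciliary widths much the same. Pair it with a full 90-minute denaturation in SDS buffer at 95°C.

This advice rests on a little canine evidence, with preservation judged by eye, so check it in sheep before committing. Take both eyes from one animal and give each a different schedule. Label rhodopsin and cone arrestin, then look for breaks and bulges using an unexpanded section as your reference. Also divide each gel's expanded diameter by its starting diameter, looking for roughly 4.2, and make sure your faintest antibody remains usable.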